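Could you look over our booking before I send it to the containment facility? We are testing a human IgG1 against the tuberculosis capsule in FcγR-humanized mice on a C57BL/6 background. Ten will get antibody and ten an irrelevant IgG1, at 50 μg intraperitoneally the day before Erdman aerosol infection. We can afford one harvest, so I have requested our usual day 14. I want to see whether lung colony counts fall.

Move the harvest to about day 21, and repeat the 50 μg injection in both groups on day 10 to maintain exposure. Even untreated, these mice can carry fewer lung bacteria than ordinary C57BL/6 at two weeks, catching up by four. Your usual date may therefore leave too little room to show protection. Three weeks should still precede the anti-human IgG response, which tends to emerge at four to five weeks. This default rests on limited evidence, so check that your control counts are high enough to reveal the reduction you expect.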